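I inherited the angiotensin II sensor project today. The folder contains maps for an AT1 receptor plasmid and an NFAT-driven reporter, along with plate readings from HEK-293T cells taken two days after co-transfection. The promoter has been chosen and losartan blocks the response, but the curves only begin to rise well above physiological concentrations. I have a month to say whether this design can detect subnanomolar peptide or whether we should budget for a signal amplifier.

I can keep the promoter choice and the specificity result, but I cannot judge sensitivity from these plates. They are all transient, and the EC50 might fall a hundredfold or more with the receptor integrated. Variable copy number is the likely explanation, though it is unproven. Another DNA titration would leave that variability intact, so my month is better spent on a stable pool.

I will put receptor and reporter into separately selectable Sleeping Beauty transposons. Then 600,000 cells get 500 ng receptor, 2,000 ng reporter and 250 ng transposase plasmid with 12 µg polyethyleneimine for 16 hours. Selection takes about ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin, with an untransfected kill control.

Since I cannot assume any particular gain, I will fit EC50 from repeated 24-hour curves spanning 1 pM to 10 µM, with transient and receptor-free cells alongside. I need graded subnanomolar responses above the vehicle mean plus three standard deviations. If the pool is close, I will screen clones. I will request amplifier money only if stable cells fail.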